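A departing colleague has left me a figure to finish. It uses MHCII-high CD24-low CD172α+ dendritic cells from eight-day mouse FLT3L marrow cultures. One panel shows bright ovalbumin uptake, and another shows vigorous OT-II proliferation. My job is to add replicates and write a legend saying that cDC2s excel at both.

That sentence assumes the same cells produced both panels, and I doubt they did. CD115+ CX3CR1+ precursors in the DC lineage can fill half this gate. They would supply most of the fluorescence and little of the priming. More replicates would only reproduce the mixture.

I will add both markers and CD83, keep the samples on ice for CD115's sake, and set cutoffs with fluorescence-minus-one tubes. My cDC2s will be the double negatives, classed as mature if CD83+ and immature otherwise. I will count the double positives, since our proportion may differ, and test them alongside.

The uptake panel needs each subset after an hour with fluorescent ovalbumin at 37°C and 4°C. For the other panel, I will pulse with 100 µg/mL for 30 minutes, wash, sort, and titrate against 25,000 naive OT-II cells for three to five days, watching for precursor death.

If the cDC2s turn out dim but potent, the sort has behaved as expected, and the legend must change.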